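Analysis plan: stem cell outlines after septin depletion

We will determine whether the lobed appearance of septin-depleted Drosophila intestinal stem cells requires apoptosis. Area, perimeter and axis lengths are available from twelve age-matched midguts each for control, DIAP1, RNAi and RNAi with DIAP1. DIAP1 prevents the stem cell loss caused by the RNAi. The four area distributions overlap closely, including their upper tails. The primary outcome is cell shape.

A quick comparison would misattribute lobing to the knockdown if DIAP1 had enlarged the cells, because larger cells tend to have more convoluted edges. That error requires a size difference between groups. Here the area distributions agree, including that of DIAP1 alone, so we will analyse all cells without size matching.

We will calculate form factor as 4π × area/perimeter² and aspect ratio as major axis divided by minor axis. Reading them together will help distinguish lobing from elongation, since both lower form factor. Each midgut will contribute one median per measure.

Two Mann–Whitney comparisons will follow. RNAi with DIAP1 will be tested against DIAP1 alone for persistence, and against RNAi alone for rescue. We will report effect sizes with confidence intervals and display the area distributions.

If the RNAi groups are comparably lobed, and both are more lobed than the DIAP1 group, we will conclude that apoptosis is unlikely to be the principal cause. This will not exclude other kinds of cell death.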